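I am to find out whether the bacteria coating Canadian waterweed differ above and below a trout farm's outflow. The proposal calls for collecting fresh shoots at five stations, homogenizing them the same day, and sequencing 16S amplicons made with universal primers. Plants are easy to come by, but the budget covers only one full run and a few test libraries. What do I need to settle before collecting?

These shoots are full of chloroplasts, and my primers will amplify their DNA. I could spend much of my only run on the plant.

In two frozen seaweeds, the red alga Palmaria stenogona and the kelp Saccharina japonica, washing gives a smaller chloroplast share than either homogenizing or swabbing. Homogenates carry more PCR inhibitors too. On the other hand, washes give less DNA, and in Ulva lactuca they aren't clearly better than homogenates for chloroplast reads. A fresh river plant might behave either way, so this is where my test libraries should go.

I'll divide shoots from one station into six portions of 3 g and homogenize three as proposed. The other three will go into phosphate-buffered saline with 1% BFR Peroxyvir, a detergent and enzyme biofilm remover, and shake at 180 rpm and 25 °C for two hours. On seaweed the remover gives more than twice the average yield of buffer alone, so it seems worth including. I'll spin the liquid at 300 × g for 15 minutes to drop the debris, transfer the supernatant, and spin that at 10,000 × g for 10 minutes at 4 °C. The second pellet is my sample.

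All six must go through one kit, or I won't know which change mattered. GeneJET Genomic is my starting choice. With kelp I'd begin with QIAamp Fast DNA Stool, which sequences well even when the DNA hardly registers. GeneJET reagents contribute reads of their own and my yields may be low, so I'll sequence a blank.

Before submitting anything, I'll try PCR on each extract neat, at 1:10 and at 1:100. If only the dilutions work, I'll try QIAamp for both sets or see whether another cleanup helps.

Preparation can shift the proportions of bacterial groups, so all five stations must be treated alike. If the washes return a lower chloroplast fraction and enough bacterial reads, I'll rewrite the proposal around them. Otherwise I'll homogenize.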